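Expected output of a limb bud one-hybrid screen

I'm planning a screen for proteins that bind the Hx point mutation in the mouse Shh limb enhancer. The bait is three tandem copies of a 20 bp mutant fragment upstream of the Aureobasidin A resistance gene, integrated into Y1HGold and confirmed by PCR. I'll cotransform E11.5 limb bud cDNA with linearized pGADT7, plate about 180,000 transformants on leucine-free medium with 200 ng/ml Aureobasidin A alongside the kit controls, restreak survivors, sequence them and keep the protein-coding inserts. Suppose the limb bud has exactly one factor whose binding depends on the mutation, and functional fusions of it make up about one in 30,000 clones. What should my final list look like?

Sampling 180,000 transformants at one in 30,000 gives about six functional clones of the desired factor, with only about a 0.25% chance of sampling none. Coverage is adequate, but the list also depends on what else survives.

Selection demands only expression of the resistance gene. Each repeat contains 19 unchanged bases, and the junctions and reporter promoter offer further sites. Proteins binding these, general DNA-binding proteins and inserts that otherwise improve resistance can all pass. If just one clone in 5,000 does so, an illustrative rate, that gives 36 colonies against the six wanted. Restreaking retains reproducible irrelevant hits, and keeping protein-coding inserts says nothing about dependence on the mutation.

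The bait's own background is also untested. Yeast factors may activate the repeats enough to permit growth at 200 ng/ml Aureobasidin A, and kit controls cannot reveal this because they use another bait. Even 0.1% survival would add 180 colonies carrying arbitrary cDNAs.

The final list will most likely be a mixture, plausibly dozens of proteins, dominated by irrelevant binders and abundant housekeeping products. The real factor will probably appear a few times, but recurrence alone will not identify it. The antibiotic concentration should first be titrated on the bait strain carrying empty vector. Recovered plasmids should then be retransformed into matched mutant, wild-type and empty-reporter strains, and only those distinguishing mutant from wild type should be kept.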